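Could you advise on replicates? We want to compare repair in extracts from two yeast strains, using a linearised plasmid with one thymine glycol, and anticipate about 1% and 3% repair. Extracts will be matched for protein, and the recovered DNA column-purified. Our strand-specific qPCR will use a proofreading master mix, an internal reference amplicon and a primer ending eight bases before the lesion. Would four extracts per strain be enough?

Most people would ask about PCR inhibitors in the extract, but your column purification should deal with those.

The harder matter is that you're seeking a small positive population among many molecules that are merely hindered from responding. Those can supply most of the signal, and replication doesn't remove that contribution. With a primer overlapping the lesion, proofreading enzymes separate thymine glycol from normal DNA by only about one cycle, possibly because they trim the primer; their gap with a primer like yours would need measuring. Even Taq reads through enough to mimic 6% repair when the primer stops short. I suspect your plasmid will do likewise, so both strains would read high and look much the same.

Fix that before choosing a number. Change to non-proofreading Taq, and extend the primer over the lesion so that its second-last base is an A opposite the damage and its last lies one nucleotide beyond. On synthetic DNA this gives five to six cycles, or about 2% background at best. Check it on pure damaged and undamaged plasmid, alongside ends at −1, 0 and +2.

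For signals as small as yours, add ten touchdown cycles from 64 to 60 °C before thirty at 60 °C. Then see whether mixtures containing 0%, 1% and 3% undamaged plasmid separate, and set the replicates from their scatter and the variation between extracts.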